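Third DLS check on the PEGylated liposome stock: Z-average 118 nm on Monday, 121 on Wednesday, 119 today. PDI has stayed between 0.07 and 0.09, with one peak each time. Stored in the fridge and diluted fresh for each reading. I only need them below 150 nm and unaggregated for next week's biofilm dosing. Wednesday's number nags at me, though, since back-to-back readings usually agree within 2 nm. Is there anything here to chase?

No, there is nothing to chase. A 3 nm spread on about 119 nm is normal between days. Back-to-back readings agree more closely because they share the same dilution, cuvette and temperature equilibration, whereas each fresh preparation adds a little variation. Wednesday's value is also less than 2 nm from your three-day mean.

Aggregation would usually show as a steadily climbing size, a rising PDI or a second peak at larger sizes. You have none of these, and DLS is particularly sensitive to large material, so a PDI below 0.1 is good reassurance. You also have about 30 nm to spare against your limit.

For next week:

- Keep the stock in the fridge, away from the back wall where it could freeze.
- Take one more reading on dosing day, with your usual diluent and settings. There is no need to keep measuring until then.
- If you haven't already, dilute a little into the dosing medium and measure it after the planned exposure time at the dosing temperature. Run a medium-only blank, since broth can contain scatterers of its own, and expect a small shift from the different viscosity and salt content.

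I would only look again if the size climbed past roughly 130 nm, the PDI approached 0.2 or a second peak persisted on repeat. Otherwise, go ahead and dose.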